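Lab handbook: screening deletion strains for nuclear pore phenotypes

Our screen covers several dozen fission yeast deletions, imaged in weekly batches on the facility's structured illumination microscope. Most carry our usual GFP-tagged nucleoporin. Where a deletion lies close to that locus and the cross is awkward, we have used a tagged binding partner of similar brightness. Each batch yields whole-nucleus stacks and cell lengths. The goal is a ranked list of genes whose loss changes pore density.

1. **Give every mutant a wild type with the identical nucleoporin and fluorophore, in the same batch.** Markers yield reproducibly different counts, even when they bind each other and are equally bright. Ranking raw counts could make every substitute-tag strain a hit.

2. **Baseline each substitute tag.** Image its wild type beside our usual one over independent replicates. Evidence for these offsets is limited and their cause is unknown, so we must measure ours. A low count alone does not condemn a tag. Avoid basket proteins missing from many pores.

3. **Match cell cycle stage.** Nuclei gain pores through interphase, so a cycle delay can mimic a phenotype.

4. **Detect spots uniformly.** Take the brightest voxel, mask a spheroid 320 nm wide by 625 nm deep, and repeat until reaching 25% of that nucleus's maximum. Check by eye before locking these starting values, since later adjustments shift counts.

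5. **Divide count by convex hull area.** Bigger nuclei hold more pores. Remove up to 10% of spots as strays only if the fraction on the hull improves. Flag lobed nuclei, whose hull areas mislead.

6. **Rank by ratio.** Divide each density by its same-marker, same-batch control mean, and summarize across replicates. Even one strain's count varies between experiments, so last month's control will not do. Confirm hits with another tag by comparing ratios.

7. **Estimate missed pores.** Analyze simulated nuclei with our blur and noise, then divide counts by the recovered fraction. Merging hides roughly 10–30% of random pores at 4–7 per square micrometer, and more when they cluster. Tag offsets survive this correction, so always name the marker.

8. **Check hits in unreconstructed images.** Divide background-subtracted total nuclear fluorescence by surface area. If this stays level while spots decline, the deletion may be clustering pores.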